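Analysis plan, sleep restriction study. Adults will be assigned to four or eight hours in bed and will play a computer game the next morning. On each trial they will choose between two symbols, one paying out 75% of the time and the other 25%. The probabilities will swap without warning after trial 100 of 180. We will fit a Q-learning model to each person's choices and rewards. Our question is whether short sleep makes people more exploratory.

We will not equate lower-valued choices with exploration. After the swap, most are choices of the former favourite, so stronger habit alone can raise their rate. Dropping early trials will not help, because habit can outlast value relearning by dozens of trials. We will identify each person's pre-swap favourite and report, with denominators, how often the old and new options are each chosen when valued lower. We will also score the pre-swap plateau, where habit and value agree. Greater randomness should raise both phases, whereas an excess confined to the old favourite suggests habit or slow relearning.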